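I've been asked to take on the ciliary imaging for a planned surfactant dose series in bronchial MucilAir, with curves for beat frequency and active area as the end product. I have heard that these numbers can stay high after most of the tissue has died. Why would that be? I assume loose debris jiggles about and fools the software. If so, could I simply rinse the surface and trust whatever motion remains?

The mismatch does occur at some cytotoxic doses, but its cause is unknown, so I'm getting ahead of myself. Debris is one possibility, and patches of living cells are another. Rinsing would leave such patches beating, and I could still call ruined tissue functional.

What I need is evidence of survival that doesn't depend on motion. After imaging, I'll run resazurin on the very same inserts and scale it to vehicle controls, with lactate dehydrogenase release and histology as support. I'll plot both video measures against each insert's viability before fitting, and report mostly dead inserts as damaged however lively they look.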